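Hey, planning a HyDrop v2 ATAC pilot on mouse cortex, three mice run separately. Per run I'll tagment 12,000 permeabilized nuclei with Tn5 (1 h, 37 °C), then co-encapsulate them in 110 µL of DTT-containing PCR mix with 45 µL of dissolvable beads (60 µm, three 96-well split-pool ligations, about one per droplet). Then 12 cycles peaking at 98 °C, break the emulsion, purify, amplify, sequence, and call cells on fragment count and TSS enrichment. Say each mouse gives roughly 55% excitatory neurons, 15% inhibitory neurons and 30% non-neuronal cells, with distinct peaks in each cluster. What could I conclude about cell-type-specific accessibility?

Your interpretation depends on each barcode mostly representing one nucleus, so I'd check the loading first. A 60 µm bead occupies about 113 pL, so 45 µL of packed beads gives roughly 250,000 to 400,000 droplets. With 12,000 nuclei, that is 0.03 to 0.05 nuclei per droplet, and about 2% of occupied droplets will hold more than one. Your three ligations give 884,736 barcodes, so another 1 to 2% of nuclei will share a barcode by chance. Those rates could create a few small hybrid clusters, but blurring the major classes would take many times more.

Fragments could also mix through leakage between nuclei or droplets merging at 98 °C. However, Tn5 stays bound after cutting, holding the fragments in the nucleus until heating releases them inside the droplet, and emulsions made with a suitable surfactant routinely survive more than 12 cycles. Extensive merging would usually be visible before you break the emulsion. Heavy mixing of either kind would also put neuronal and glial marker peaks together across clusters, whereas your supposed result has distinct profiles in three separate runs.

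You could conclude that the assay resolves reproducible, cell-type-specific accessibility among the major cortical classes, provided the labels agree with markers such as Slc17a7, Gad1 and Gad2, and the appropriate glial genes. The 55:15:30 split is plausible for cortical nuclei, although it reflects recovery as well as tissue composition. After routine doublet removal, pool fragments by class within each mouse and report the consistently different peaks as candidate cell-type-specific regulatory elements. Rare subtypes may need more cells, and showing that a peak drives expression would need a functional test, but the pilot can go ahead as planned.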